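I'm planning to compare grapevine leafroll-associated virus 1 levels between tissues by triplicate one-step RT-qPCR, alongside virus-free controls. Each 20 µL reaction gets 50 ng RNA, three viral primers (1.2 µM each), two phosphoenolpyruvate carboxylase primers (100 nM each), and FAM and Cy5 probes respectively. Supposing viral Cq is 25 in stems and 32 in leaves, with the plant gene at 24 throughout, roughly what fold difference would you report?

Let's start with the arithmetic. Virus minus plant Cq is 1 in stems and 8 in leaves, so we have seven cycles between tissues. Now suppose our fold difference proved wrong despite clean negatives and a steady plant signal. What could those controls have missed?

One candidate is competition within the tube. In leaves, the plant product gets an eight-cycle head start, and if it used up reagents, it would delay the viral signal and exaggerate the difference. But we have only 100 nM of each plant primer, which caps that product at 100 nM. For an amplicon of roughly 100 to 200 base pairs, that consumes 20 to 40 µM of nucleotides from a typical pool of 800 µM or more. Its demand for polymerase also tails off as those primers run out, while each viral primer starts twelve times higher. We would need a full cycle of extra delay to be wrong by twofold, which is unlikely with this design.

The other candidate is viral amplification efficiency, which the plant gene cannot report. At 90% efficiency, we would get 1.9 to the seventh power, or about 90-fold, against 128-fold for perfect doubling. A dilution series would refine the figure, but the order of magnitude holds.

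So we would report roughly 130-fold more viral RNA in stems than in leaves, normalised to the plant gene and assuming near-perfect efficiency.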